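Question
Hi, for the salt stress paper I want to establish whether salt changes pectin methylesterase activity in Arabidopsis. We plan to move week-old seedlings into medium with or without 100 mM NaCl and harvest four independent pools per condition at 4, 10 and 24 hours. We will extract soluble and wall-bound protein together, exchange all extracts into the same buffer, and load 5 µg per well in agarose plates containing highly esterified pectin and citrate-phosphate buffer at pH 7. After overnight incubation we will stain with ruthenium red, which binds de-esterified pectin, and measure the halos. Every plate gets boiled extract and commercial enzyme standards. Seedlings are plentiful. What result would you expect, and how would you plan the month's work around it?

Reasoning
My first instinct is that salt remodels the wall, so the halos ought to change. But I need to trace which differences between treated and control seedlings actually reach the plate.

Salt could shift enzyme from the wall into the soluble fraction, but both are extracted together. Transfer stress and time of day are shared with the matched controls. Equal protein loading could mislead if bulk protein changed greatly, which seems a modest risk within a day. Salt carried into the wells could alter activity, but buffer exchange removes it.

That last point bothers me, because salt is also the treatment. I know that plant pectin methylesterases respond directly to cations, which screen pectin's charge and release enzyme held on de-esterified stretches, often stimulating activity around this concentration. The root wall is bathed in the medium, so its existing enzyme could speed up at once. After exchange, both extracts work in identical ionic conditions, and that difference vanishes. Extraction and pH 7 may also loosen inhibitor complexes that hold in the acidic wall. The halos therefore report extractable enzyme capacity, and neither boiled extract nor standards would reveal what was lost.

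So I expect similar halos at all three times, perhaps with a modest late difference from altered expression. I am only moderately sure of that, but quite sure that a flat result would not show unchanged activity in the plant.

I would run the planned time course once in the first week, and also put the same control extracts on plates made with and without 100 mM NaCl. The commercial enzyme may respond to salt too, so I would compare raw halos, and keep the buffer's own sodium low. At every harvest I would save seedlings to measure wall methylester content, which retains a record of what happened before extraction. The remaining three weeks would go to that measurement and to replicating the salt-in-plate comparison, and I would rest the paper's claim on those, with no further harvests spent chasing a halo difference.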